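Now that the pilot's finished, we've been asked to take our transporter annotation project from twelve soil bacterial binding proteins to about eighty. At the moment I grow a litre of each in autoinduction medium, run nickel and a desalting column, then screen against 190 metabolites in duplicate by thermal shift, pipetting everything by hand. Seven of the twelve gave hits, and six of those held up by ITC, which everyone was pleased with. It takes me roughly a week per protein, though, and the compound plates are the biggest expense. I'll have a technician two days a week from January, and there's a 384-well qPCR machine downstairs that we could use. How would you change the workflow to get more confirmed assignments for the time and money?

I'd purify in parallel at smaller scale and screen pooled compounds in 384 wells. With six of seven hits confirmed, you can afford to drop the duplicates.

1. Cluster the eighty by sequence and check neighbouring genes. Start with one per cluster, then test close relatives against its hits and their analogues.
2. Have the technician grow batches of 12 to 24 in 50 to 100 mL cultures, using nickel spin columns and desalting plates. A milligram is ample for screening.
3. Dialyse each batch against four changes of well-stirred buffer, especially proteins predicted to bind common metabolites. Ligands from E. coli can survive desalting or a single dialysis by rebinding, and can mask hits even with millimolar compound.
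4. Make 24 pools of eight chemically unrelated compounds, each at 0.2 to 0.5 mM final, with pH adjusted. Freeze single-use plates.
5. Use an electronic multichannel to set up 10 µL reactions with about 5 µM protein and 5× SYPRO Orange, after checking the machine's filters. Twelve proteins fit per plate, with eight controls each.
6. Split pools giving shifts above about 2 °C, then run concentration series on the hits.
7. Reserve ITC, and any litre preps, for each protein's best ligand.

Validate the pools first with your six confirmed proteins. If hits disappear, use pools of four.

It's uncertain how many blanks reflect carryover, so dialyse the pilot's five and repeat the same panel before buying more compounds. For proteins still without hits, unfold in 6 M guanidine hydrochloride, wash and refold on the nickel resin, check for a cooperative melt and rescreen, or look for a bound compound by LC-MS. If they stay blank, add compounds suggested by their operons.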